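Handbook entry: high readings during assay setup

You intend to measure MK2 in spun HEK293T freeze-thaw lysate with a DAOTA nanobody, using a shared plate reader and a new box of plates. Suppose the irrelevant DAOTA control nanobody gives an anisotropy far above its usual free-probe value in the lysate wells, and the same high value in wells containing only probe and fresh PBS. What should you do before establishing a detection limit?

Check the optics, plate and probe. Lysate preparation is the first suspect when a control probe reads higher in spun lysate than in buffer. In HEK293T freeze-thaw samples, that excess falls after a nuclease incubation for 1.5 hours at 37 °C before the spin. Here the reading is equally high in PBS, which contains no cell material, so treating the lysate cannot correct it.

1. Verify the filters, polarizer settings and temperature. Another user may have changed the method, and a colder sample tumbles more slowly.
2. Inspect the raw parallel and perpendicular intensities. Both should be well above those of probe-free wells and below saturation, because weak or clipped signals distort the ratio.
3. Subtract probe-free blanks from each channel. Scattered light is strongly polarized and can inflate the result.
4. Recalibrate the G factor with a reference of known anisotropy suited to these wavelengths. The calculation is r = (I∥ − G × I⊥)/(I∥ + 2G × I⊥), so an incorrect G shifts every well.
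5. Read the probe in PBS in both the new plate and a trusted black, low-binding plate. Probe stuck to plastic rotates less, and a high value confined to the new plate identifies the plate as the fault.
6. Compare the working probe with a fresh, centrifuged aliquot. Aggregates tumble slowly, so replace or repurify the stock if only the old aliquot reads high.
7. Correct the fault you find and confirm that the probe returns to its usual buffer value. This gives you a valid reference for the samples.
8. Repeat the lysate and buffer comparison, and spike in MK2 to check the signal window. When the control readings agree and the window is full, keep the spin-only preparation. Set the detection limit at the concentration corresponding to the mean plus three standard deviations of matched, target-free lysate blanks.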